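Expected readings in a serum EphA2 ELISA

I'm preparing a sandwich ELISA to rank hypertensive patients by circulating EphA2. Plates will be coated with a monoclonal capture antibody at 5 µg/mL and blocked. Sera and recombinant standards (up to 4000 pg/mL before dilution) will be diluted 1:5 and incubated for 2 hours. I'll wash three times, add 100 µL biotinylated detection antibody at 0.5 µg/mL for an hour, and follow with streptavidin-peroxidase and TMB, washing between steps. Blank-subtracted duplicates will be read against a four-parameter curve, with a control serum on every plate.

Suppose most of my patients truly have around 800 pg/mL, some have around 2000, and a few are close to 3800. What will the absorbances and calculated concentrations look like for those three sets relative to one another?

After dilution, your three sets will contain about 160, 400 and 760 pg/mL, against a top standard of 800. Assuming 100 µL per well, the highest samples supply 76 pg, or roughly 1 fmol of EphA2.

Could that saturate the antibodies and cause a hook effect? Even if only a small share of the coating antibody is bound and active, it should provide roughly 100 fmol of sites or more, and 50 ng of detection antibody is about 330 fmol. Both greatly exceed the antigen. You also wash away unbound EphA2 before detection, which removes the usual cause of a hook.

The more realistic limit is flattening of the colour response near the top. The four-parameter fit handles moderate curvature, so this matters only if overdeveloped TMB makes the upper standards nearly indistinguishable.

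Expect clearly ordered absorbances, at most about 1:2.5:4.75 and probably somewhat compressed, with calculated concentrations near 800, 2000 and 3800 pg/mL. The highest set will be the least precise, and any sample exceeding the top standard should be rerun more dilute. Since standards and sera are diluted equally, label the curve with the undiluted values and do not multiply by five again.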